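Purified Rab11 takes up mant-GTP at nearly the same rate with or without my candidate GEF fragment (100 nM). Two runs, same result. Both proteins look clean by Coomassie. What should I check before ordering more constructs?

First check that the assay can report faster exchange, then raise the GEF concentration. A weak GEF can be invisible at 100 nM, and Coomassie says nothing about whether either protein is active.

1. Test the Rab11 with EDTA. Add it in excess over magnesium with mant-GTP present, then restore the magnesium after 10 to 20 minutes. You should get much more loading than in an untreated sample. If not, suspect inactive Rab, bad nucleotide or the detection settings. A known Rab11 GEF such as SH3BP5 is an even better control.
2. Look at the basal rate. Uptake should be slow, taking tens of minutes or longer. If it finishes within a few minutes, check for EDTA carryover and use about 5 mM magnesium chloride.
3. Titrate the fragment from 0.1 to 5 or 10 µM, with matched buffer and fragment-only controls. A rate that rises with concentration suggests weak activity. Watch for a jump during mixing, which could hide a fast reaction.
4. Switch to mant-GDP release, which gives you a defined starting nucleotide. Preload Rab11 using EDTA, restore magnesium and desalt. Follow 0.5 to 1 µM Rab with 100 to 200 µM unlabelled GTP, exciting near 360 nm and reading near 440 nm. Use wild-type Rab11, since the common mutants can alter GEF responses.
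5. Run the fragment on a sizing column to exclude soluble aggregate, and cleave any bulky tag. Then try a pulldown with nucleotide-free, GDP-bound and GTPγS-bound Rab11. A GEF usually prefers the nucleotide-free form, whereas a preference for GTPγS suggests an effector.

I'd do the EDTA control and titration first, as they take one afternoon. If the controls work and several micromolar fragment does nothing, test full-length protein immunopurified from mammalian cells, alongside a few other Rabs. Activity there would point to a missing domain, partner or modification and justify new constructs. If that fails too, try Rab11 anchored on liposomes before dropping the candidate.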